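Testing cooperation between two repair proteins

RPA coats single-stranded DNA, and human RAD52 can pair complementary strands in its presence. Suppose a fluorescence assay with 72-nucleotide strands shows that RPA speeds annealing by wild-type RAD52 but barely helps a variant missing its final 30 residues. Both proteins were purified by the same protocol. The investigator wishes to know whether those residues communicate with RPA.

Most people would first confirm folding by circular dichroism, then credit the tail with the response. Yet that spectrum cannot distinguish open RAD52 rings from closed ones, which can bind ssDNA less well and go unstimulated by RPA. Removing the tail may simply make more rings close.

Fractionate both proteins by high-resolution cation exchange, identify the forms by electron microscopy, and retest equal amounts of the earlier-eluting open rings with and without RPA. If stimulation returns, the tail probably governs opening. Laboratories' findings conflict, and some preparations are wholly closed, so inspect each one.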